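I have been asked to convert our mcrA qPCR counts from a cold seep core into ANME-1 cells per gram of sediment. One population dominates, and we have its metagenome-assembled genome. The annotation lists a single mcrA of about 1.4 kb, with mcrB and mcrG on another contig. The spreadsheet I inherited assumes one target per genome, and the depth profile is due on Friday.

Everything rests on that divisor, and the annotation cannot justify it. Full-length mcrA is about 1.7 kb. Some ANME-1 also carry a shorter, very similar copy. If assembly stops inside the operon copy, its remnant may go uncalled, leaving only the extra gene listed.

First I'll extract the raw DNA from mcrG to the contig end and search all six frames against full-length ANME-1 McrA, using nucleotide alignment for a tiny remnant. Then I'll check whether the short gene lies inside its contig between XerC/XerD-type integrases. That context plus a fragment beside mcrBG would indicate two probable loci, especially if both match the same reference positions beyond assembler overlap. I'll check the junctions against reads.

Next comes primer matching. If both copies amplify, the spreadsheet overstates genome equivalents about twofold. If the primer sites are unassembled, or too little DNA follows mcrG to search, I'll give estimates for both divisors. This arrangement is known only from metagenome assemblies, so I'd like PCR or long reads to confirm ours.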